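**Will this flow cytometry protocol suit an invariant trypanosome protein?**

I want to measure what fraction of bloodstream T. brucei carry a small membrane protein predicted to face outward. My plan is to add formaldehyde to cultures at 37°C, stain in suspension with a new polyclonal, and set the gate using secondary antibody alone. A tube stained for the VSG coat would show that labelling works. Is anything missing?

Make chilled, pelleted and cold-fixed cells your default sample. Add five volumes of ice-cold buffer to the culture immediately, centrifuge at 4°C (11,000 g, 2 minutes), and take up the pellet in ice-cold buffer. Add one volume of chilled 6% paraformaldehyde, keep at 0°C for 10 minutes, and wash twice before blocking and staining.

By microscopy with polyclonals, GPI-PLC and ISG-70 beneath the coat stain after this treatment but are undetectable after direct 37°C fixation, even with Triton. VSG and permeabilized-cell tubulin still stain, so your control would give no warning. Your protein and instrument differ, but a similar loss would put expressing cells in the negative gate. Include one of those shielded proteins as a positive control, and a null mutant for specificity.

Should you need warm fixation, first divide one suspension between both procedures, stain each with and without 0.1% Triton, and acquire at identical settings. Until that shows the warm signal is preserved, take your percentages from the cold preparation.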